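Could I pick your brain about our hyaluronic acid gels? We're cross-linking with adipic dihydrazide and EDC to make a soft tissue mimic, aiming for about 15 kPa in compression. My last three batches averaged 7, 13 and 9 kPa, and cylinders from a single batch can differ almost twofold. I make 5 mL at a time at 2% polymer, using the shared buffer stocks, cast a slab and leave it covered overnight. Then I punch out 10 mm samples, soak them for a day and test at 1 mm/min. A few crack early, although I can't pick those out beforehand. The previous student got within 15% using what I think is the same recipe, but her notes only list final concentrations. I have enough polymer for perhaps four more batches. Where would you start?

I'd start with pH and the shared buffers. EDC coupling works best near pH 4.75, the pH climbs during reaction, and phosphate or carboxylate buffers interfere. Make fresh 0.1 M MES, dissolve the HA overnight, add the dihydrazide and adjust to 4.75.

Variation within a slab suggests uneven mixing too. Dissolve fresh EDC immediately before use, mix between two coupled syringes for 30 seconds, and cast between plates with spacers. Spin bubbles out of the HA beforehand, since they start cracks.

Split one batch into 1 mL gels comparing old and new buffer with both mixing methods. Measure each swollen cylinder and check that its faces are parallel before testing. If they're consistent but soft, raise the EDC by about a quarter.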